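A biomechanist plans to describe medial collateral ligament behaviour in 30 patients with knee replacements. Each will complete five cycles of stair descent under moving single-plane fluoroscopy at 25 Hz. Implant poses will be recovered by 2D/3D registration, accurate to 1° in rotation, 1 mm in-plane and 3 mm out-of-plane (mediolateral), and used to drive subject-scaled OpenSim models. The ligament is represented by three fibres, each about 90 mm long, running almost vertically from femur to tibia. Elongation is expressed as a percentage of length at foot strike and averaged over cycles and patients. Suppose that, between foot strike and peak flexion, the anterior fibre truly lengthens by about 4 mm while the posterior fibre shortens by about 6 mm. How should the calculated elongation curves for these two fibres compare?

I notice that the 3 mm depth error is similar in size to the length changes, and it needn't cancel between foot strike and flexion because it can vary with pose. But it lies almost perpendicular to the fibres. A 3 mm sideways displacement lengthens a vertical 90 mm fibre by only about 0.05 mm, or roughly 0.5 mm if the fibre is tilted by 10°. In-plane error contributes up to about 1 mm, and 1° of rotation at a 40 mm lever arm about 0.7 mm. These are well below 4–6 mm, and averaging reduces their random part.

I also wonder about the modelled attachments, which differ from each patient's real ones. Normalising to foot strike largely removes a length offset, but a misplaced femoral attachment changes the path during flexion and doesn't cancel. That could alter individual amplitudes by a few millimetres, although erasing the 10 mm contrast between fibres would require a gross, consistent error in their spacing.

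I expect the curves to start together at zero and diverge with flexion, with the anterior fibre reaching about +4.4% and the posterior about −6.7%. That separation of roughly 11 percentage points should be clear. The values describe length change from foot strike rather than strain from slack length.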